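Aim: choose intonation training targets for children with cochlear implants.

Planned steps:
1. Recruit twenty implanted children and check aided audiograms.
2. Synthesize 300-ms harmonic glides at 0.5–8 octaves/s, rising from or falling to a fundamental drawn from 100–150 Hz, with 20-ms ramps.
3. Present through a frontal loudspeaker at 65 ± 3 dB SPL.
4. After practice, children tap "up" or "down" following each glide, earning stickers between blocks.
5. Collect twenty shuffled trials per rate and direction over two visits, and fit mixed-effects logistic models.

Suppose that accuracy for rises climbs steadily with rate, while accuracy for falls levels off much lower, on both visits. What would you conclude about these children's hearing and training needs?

A repeatable gap between rises and falls could suggest a specific difficulty hearing falling pitch. Inattention or general misunderstanding is a weak explanation, since trials are shuffled and performance on rises improves steadily. Aided audiograms, level variation and ramps also make simple audibility, overall loudness and clicks unlikely causes.

The construction of the glides matters more. With duration fixed, faster glides cover more frequency, and because the low end is anchored, they are also higher overall. At 8 octaves per second, a glide spans 2.4 octaves, putting its upper end at roughly 530–790 Hz. Rises and falls cover the same range at each rate, but rate is confounded with pitch height.

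Normal hearing can follow a fundamental throughout that range. Implant users depend heavily on temporal envelope cues, which usually weaken above roughly 300 Hz, leaving coarse changes in which electrodes are stimulated. A fast rise begins where periodicity is usable, whereas a fast fall begins where it is poorly conveyed and enters the useful range only later. Faster glides may therefore sound higher or brighter without their direction becoming much clearer. A child who answers "up" for a higher sound would score increasingly well on rises, while the same tendency would cancel gains on falls. This could produce the whole pattern on both visits, and a model of accuracy alone would not distinguish it from a perceptual deficit. The fastest glides also exceed most ordinary intonation movements.

The result does not yet justify targeting falls in training. Before targets are chosen, the task should be repeated with smaller glides kept below roughly 300 Hz and center frequency varied independently of rate and direction, and the analysis should separate sensitivity from response bias. It is very likely that the present design cannot distinguish these explanations, although a real difficulty with falls remains possible.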